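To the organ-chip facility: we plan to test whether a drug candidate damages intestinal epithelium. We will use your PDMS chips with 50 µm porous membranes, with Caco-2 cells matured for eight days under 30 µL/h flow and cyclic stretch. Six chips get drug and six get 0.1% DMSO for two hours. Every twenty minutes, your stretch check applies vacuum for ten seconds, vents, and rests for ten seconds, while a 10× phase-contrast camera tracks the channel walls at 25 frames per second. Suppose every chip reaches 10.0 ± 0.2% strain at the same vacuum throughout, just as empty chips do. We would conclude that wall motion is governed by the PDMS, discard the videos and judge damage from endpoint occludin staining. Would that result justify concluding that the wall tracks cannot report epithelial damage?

Matching strain is what the mechanics would predict. Taking typical moduli of about 1 MPa for PDMS and 10 kPa for cells, a 50 µm membrane has a stretching stiffness near 50 N/m before allowing for pores, against 0.2 N/m for an assumed 20 µm epithelium. The cells would contribute roughly 0.4%, whereas ±0.2 on 10.0% strain is a relative spread of 2%. Even losing the monolayer could go unnoticed, so the conclusion is sound for the extent of stretch.

An inactive drug would also give matching strains, but that is not the main weakness, since chips with no cells give the same value. Nor is tracking precision an obvious obstacle, as 10× images generally allow wall positions to be located to a micrometre or better.

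The weakness is the step from strain reached to wall motion as a whole. Each video also records how the wall approaches its plateau and returns after venting. The plateau reflects elastic balance, while the time course also depends on dissipation. PDMS is mostly elastic and epithelium is viscoelastic, so cells could matter more to the lag or recovery tail than to the final displacement. Discarding the videos would assume that these transients also match, without anyone having compared them. They may well match, because the cell contribution is small, venting may dominate the timing, and events faster than the 40 ms frame interval will be unresolved. However, each ten-second rest already supplies 250 frames with which to find out.

The result would therefore not justify the conclusion. Keep the videos and compare each chip's normalised recovery curve with its own earliest cycle, across drug, vehicle and empty chips, with occludin staining as the damage endpoint. It is clear that plateau strain cannot settle the matter, although a useful signal in the recovery is far from assured.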